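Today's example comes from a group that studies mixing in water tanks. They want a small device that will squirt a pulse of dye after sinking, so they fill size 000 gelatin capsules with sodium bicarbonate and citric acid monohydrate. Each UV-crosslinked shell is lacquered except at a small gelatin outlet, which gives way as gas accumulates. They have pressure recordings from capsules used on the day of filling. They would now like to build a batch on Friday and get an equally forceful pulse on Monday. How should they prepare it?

Dry the air in which you assemble and pack the capsules, and leave the acid as it comes. Weigh 1.2 parts bicarbonate to one part monohydrate, about 420 mg per capsule. Mix, fill and seal in a nitrogen-purged glove box at 15–19% relative humidity, closing the seams with UV-curing glue. Close the capsules in foil pouches in that same air, then heat-seal them. Store them at room temperature without desiccant, since cold and desiccant both make shells brittle. For about three days, expect similar burst pressure, although firing will be slower.

Why not simply dry the acid? Very little water crosses the lacquer, so the water in those crystals helps drive the reaction. Now picture two curves, one for rising pressure and one for the strength of the wet outlet, which appears to fall with time. The capsule bursts where they cross. Slow the gas, and they cross later and lower. Drying the acid can cost you more than half the pressure. Granules, polymer-coated powders and fumaric acid also make gas too slowly.

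If timing must stay constant too, keep the humidity control, vacuum-dry the acid at 55 °C for three nights, and protect the outlet. Replace the lacquer beside the powder with a more water-permeable polyurethane. That will not help alone, so also dip the body and outlet three times in a 7% ethanol solution of an enteric polymer dissolving above pH 5.5. Let pressure build for 30 minutes in simulated gastric fluid, then transfer to intestinal fluid. An hour in acid can rupture shells. Our group would need to confirm that their tank water can serve as that second bath.

The evidence is limited to benchtop work with 0.5 mm outlets, so record pressure against time for at least five fresh and five stored capsules. Note humidity, lag, slope and failure location. Clumps and wall holes suggest premature reaction, while a long lag with intact walls suggests too little water. Finally, check that the pressure is actually enough to expel the dye.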